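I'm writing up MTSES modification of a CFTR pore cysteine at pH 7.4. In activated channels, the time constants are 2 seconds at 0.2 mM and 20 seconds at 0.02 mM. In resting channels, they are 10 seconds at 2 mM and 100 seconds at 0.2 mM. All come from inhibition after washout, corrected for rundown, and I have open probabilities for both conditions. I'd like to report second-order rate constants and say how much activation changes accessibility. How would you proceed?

A hasty comparison of 2 seconds with 10 seconds would give a fivefold change, overlooking the different concentrations. Your plan to use second-order constants takes care of that.

Such constants can mislead when reagent is plentiful enough that a slow step, perhaps exposure of the cysteine, limits modification. Rates then respond weakly to dilution, and their ratio need not reflect accessibility. In both of your conditions, however, tenfold less MTSES gives a tenfold longer time constant. Neither is near a rate ceiling, so the standard analysis applies.

First, calculate k = 1/(τC). This gives 2,500 per molar per second for activated channels and 50 for resting channels, at either concentration.

Second, report a fiftyfold increase in apparent accessibility, with uncertainty estimated from your replicate recordings. Include the concentrations so that readers can see the proportionality.

Finally, compare that factor with the change in open probability. If they are similar, the result is consistent with modification occurring mainly while channels are open. You can write this up from the recordings you already have.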